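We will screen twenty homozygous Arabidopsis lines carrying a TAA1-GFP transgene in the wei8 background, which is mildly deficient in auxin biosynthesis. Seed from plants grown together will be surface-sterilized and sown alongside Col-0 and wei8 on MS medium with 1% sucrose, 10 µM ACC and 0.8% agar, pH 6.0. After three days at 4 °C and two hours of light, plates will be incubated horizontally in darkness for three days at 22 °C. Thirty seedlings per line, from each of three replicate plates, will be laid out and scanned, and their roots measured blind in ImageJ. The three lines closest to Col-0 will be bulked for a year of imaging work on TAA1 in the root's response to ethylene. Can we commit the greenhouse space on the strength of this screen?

The ACC root assay was built for etiolated Arabidopsis seedlings under essentially these conditions, and it suits wei8 because ethylene inhibits root elongation partly through auxin made by TAA1. The mildness of the deficiency might seem to leave too little range, but ACC exposes it: mutant roots stay distinctly longer than Col-0, and both controls will show that separation directly. Horizontal plates would be awkward for measuring roots in place, but these seedlings will be laid out. Sucrose and pH 6.0 are ordinary for the assay, while common seed production, stratification and a light pulse limit differences in germination. Ninety seedlings per line, measured blind, should be ample, and a chance swap in rank between fully rescued lines costs nothing.

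What differs from a mutant hunt is the direction of selection. There the desired seedling has a long root, which poor health rarely imitates. Here it has a short one, so a disruptive insertion or weak seed could pass for rescue. That is unlikely to affect many of twenty lines, but ACC plates alone cannot exclude it, and it is cheap to check.

The eventual use also asks more than complementation does. A modest amount of enzyme, or expression in neighboring cells, might restore the response, so a Col-0 root length does not establish a bright or faithful reporter. Nothing stated suggests a fault in these lines, but a year of imaging depends on that property.

The screen is sound, with high confidence, and should run as designed. Commit the greenhouse space to the best three once a small sowing shows that their roots grow normally without ACC and a confocal session shows usable GFP in the expected root tip pattern.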